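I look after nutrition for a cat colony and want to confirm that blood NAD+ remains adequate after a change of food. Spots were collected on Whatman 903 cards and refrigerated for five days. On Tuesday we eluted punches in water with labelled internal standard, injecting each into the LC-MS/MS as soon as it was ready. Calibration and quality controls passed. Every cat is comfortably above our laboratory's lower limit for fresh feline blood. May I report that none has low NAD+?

Yes, you can report that. A reassuring NAD+ result becomes doubtful when a water eluate has been stored before measurement. Over weeks, even at −20 °C, its concentration can double or so, probably through enzymes washed off the card, and that can conceal a deficiency. Your eluates went onto the instrument as they were prepared, so that storage stage never occurred.

The only wait was on the dried cards, where NAD+ is lost. Refrigeration slows that loss, and any incomplete extraction would also push the result downwards. Your values are therefore likely to be somewhat below the concentrations at collection, and a cat that clears the limit despite this can reasonably be called adequate.

Calculate concentrations from the analyte-to-standard ratios and your calibration curve as usual, and compare them with the feline limit. State the card type, the five refrigerated days and the immediate analysis in the report, noting that absolute levels may be underestimated. You do not need to apply a correction or draw more blood to answer this question.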